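A platelet researcher would naturally assume that restoring calcium to citrated blood strengthens its response to the stimulant TRAP. In rested blood it does. In freshly drawn blood, calcium-free saline apparently does better, and the reason is unknown.

A microbiologist might similarly trust one succinate medium to reveal which soil bacteria secrete the most iron-scavenging compounds. Yet a strain that excels on glucose may yield almost nothing there. In each field, fixing one condition favours whichever candidate works well under it.

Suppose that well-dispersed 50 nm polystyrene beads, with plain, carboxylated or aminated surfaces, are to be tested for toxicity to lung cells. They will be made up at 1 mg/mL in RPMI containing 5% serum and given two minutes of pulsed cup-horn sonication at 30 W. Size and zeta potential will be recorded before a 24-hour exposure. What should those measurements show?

The surfaces vary while the processing stays fixed, so a material outside its working range may look inherently poor. Sonication is the counterpart of the blood's age or the bacteria's food, although no common mechanism is implied. Expect plain and carboxylated beads to have polydispersity indices of about 0.2 or less, and aminated beads to be aggregated and nearly neutral. It is easy to conclude that serum removed their charge and made clumping inevitable.

In fact, the immediate clumping comes from sonication, by a route still unexplained. Merely vortexed, these beads start mostly single in the same medium. Size an unsonicated aliquot alongside, and if only the sonicated one broadens, dose with freshly vortexed beads. Measure again at 24 hours, since even these gradually cluster, and allow for that when interpreting toxicity.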